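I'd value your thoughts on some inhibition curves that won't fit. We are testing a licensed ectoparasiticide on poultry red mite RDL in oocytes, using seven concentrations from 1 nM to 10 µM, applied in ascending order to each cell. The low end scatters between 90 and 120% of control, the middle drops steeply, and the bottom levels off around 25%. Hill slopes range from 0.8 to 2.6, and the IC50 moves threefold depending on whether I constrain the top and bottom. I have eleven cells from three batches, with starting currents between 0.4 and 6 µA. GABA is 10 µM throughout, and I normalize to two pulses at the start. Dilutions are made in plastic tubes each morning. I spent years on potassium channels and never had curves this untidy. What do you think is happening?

My best bet is that block isn't reaching equilibrium while your control response drifts. Many ectoparasiticides act slowly and barely wash out, so ascending additions confound concentration with time and steepen the curve. Run-up could explain the 120% values. Wait for three controls within 10%, then preincubate at each concentration and pulse until responses level off.

Next I'd suspect compound delivery. These drugs are generally lipophilic, so plastic depletes the lowest concentrations, while precipitation near 10 µM can create a false floor. Make serial dilutions in DMSO, then dilute into saline in glass just before use, at 0.1% DMSO throughout.

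Expression may add scatter too. At 6 µA, each kilohm of series resistance costs 6 mV, so aim for 0.5 to 2 µA. Also measure the GABA EC50 for each batch and work there.

The quickest test is to hold one middle concentration for 20 minutes, pulsing every two minutes, alongside a vehicle cell. Block that deepens beyond your usual exposure indicates slow onset, while changing vehicle responses indicate drift. If equilibration takes too long, use one concentration per oocyte with a fixed, long presoak.

If drift doesn't explain the high values and you weren't preincubating, check whether they are each cell's first response in drug. Lotilaner arriving with low GABA can enlarge the first response of fly RDL before inhibiting later ones. Your drug may not do this on mite RDL, but if it does, preincubation should remove it.

For fitting, correct for drift, fix the top at 100% and let the bottom float, since the residual 25% could be real partial inhibition. Half-log spacing through the middle will define the slope much better.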